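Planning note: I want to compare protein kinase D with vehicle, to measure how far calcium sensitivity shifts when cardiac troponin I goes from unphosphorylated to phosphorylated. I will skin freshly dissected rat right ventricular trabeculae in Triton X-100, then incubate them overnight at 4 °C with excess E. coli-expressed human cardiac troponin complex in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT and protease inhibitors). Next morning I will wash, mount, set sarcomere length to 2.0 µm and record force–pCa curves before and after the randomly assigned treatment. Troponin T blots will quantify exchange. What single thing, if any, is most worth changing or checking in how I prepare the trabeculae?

Your comparison depends on troponin I being unphosphorylated when the first curve is recorded. It will be when it leaves E. coli, but it then spends a night inside a trabecula with MgATP. Triton removes membranes and most soluble enzymes, yet some kinase and phosphatase activity remains bound to the myofilaments, potentially including anchored protein kinase A. That enzyme targets serines 23 and 24, the same sites through which protein kinase D lowers calcium sensitivity. EGTA will not stop it, nor will protease inhibitors, and although 4 °C slows it, it has many hours to act. The incoming troponin could therefore be substantially phosphorylated by morning.

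Incomplete exchange would also leave some phosphorylated rat troponin I, but your troponin T blots will put a limit on that contribution. They cannot show what happened to the human protein after it was added, so excellent exchange could coexist with a poor baseline. Rundown is covered by the randomised vehicle group and paired curves, and fixing sarcomere length controls length-dependent activation. Protein kinase D can also phosphorylate myosin-binding protein C, which bears on attributing the shift, but does not undermine the starting state of troponin I.

Overnight phosphorylation escapes all your controls because it affects both groups equally. It would simply leave fewer sites available, making a real effect look small or absent. Omitting ATP would put the muscle into rigor, while adding an inhibitor assumes you know which kinase is responsible and can wash it out. I cannot predict the extent of the reaction in your preparation, so measurement should come before either change.

The most worthwhile check is therefore troponin I phosphorylation after the overnight exchange and wash, using a Phos-tag blot of a few pilot trabeculae alongside the starting recombinant complex. If the human protein has gained phosphate, add a reversible kinase inhibitor such as H-89 during exchange and establish a clean baseline before proceeding, since otherwise you risk underestimating the shift.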